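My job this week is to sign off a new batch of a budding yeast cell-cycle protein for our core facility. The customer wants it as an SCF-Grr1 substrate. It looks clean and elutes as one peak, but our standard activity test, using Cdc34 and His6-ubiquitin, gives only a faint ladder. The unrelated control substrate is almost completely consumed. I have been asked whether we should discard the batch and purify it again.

A ladder forms as the enzymes attach ubiquitin to the substrate, so it reflects the ubiquitin supplied as well as the protein being tested. A His6 tag on ubiquitin can sharply reduce modification of one substrate and leave another untouched. Our control could therefore pass while a sound batch fails.

Before discarding anything, I will test batch and control with equal concentrations of tagged and untagged ubiquitin, keeping Cdc34 and all other conditions fixed and including ligase-free reactions. I will blot time points for each substrate, measure the unsaturated unmodified band U, and compare initial ligase-dependent rates from 1 − U(t)/U(0).

If only the customer's protein picks up, our test misjudged it, and I will assess it with untagged ubiquitin. If both pick up similarly, the tag in general or our stock is suspect. If neither does, I will check priming phosphorylation, folding, ligase binding and E2 choice.

The evidence is too sparse to predict a rescue here, but checking costs less than another purification.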